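How much does a promising sign actually promise? I have been reading that malaria cysts in a mosquito's gut are taken to mean that it will become infectious. Yet in the heat, many infections never reach the salivary glands, so gut counts flatter the parasite.

Likewise, putting the protein Mff back into cells that lack it can restore mitochondrial division without restoring antiviral signalling, probably because it becomes too heavily phosphorylated. In both cases, the visible sign demands less than the outcome does.

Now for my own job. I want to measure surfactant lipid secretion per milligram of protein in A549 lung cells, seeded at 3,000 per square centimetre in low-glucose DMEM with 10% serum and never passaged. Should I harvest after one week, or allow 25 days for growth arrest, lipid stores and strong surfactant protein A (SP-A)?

Those three signs are my gut cysts, or my dividing mitochondria. A cell can show them all without making and exporting surfactant lipid, so waiting could give me poor secretors that I would call mature.

The analogy can't supply a date, but these cultures are known to secrete best around day 7, though that peak is approximate. By day 25, phosphatidylglycerol synthesis is almost gone and over a third of the cells are dead or dying, probably from crowding, even as SP-A rebounds. I'll take the week. On day 5 I'll switch to serum-free medium with 0.5 µCi/mL carbon-14 acetate, and on day 7 I'll count the secreted lipid and check viability in an unlabelled well.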